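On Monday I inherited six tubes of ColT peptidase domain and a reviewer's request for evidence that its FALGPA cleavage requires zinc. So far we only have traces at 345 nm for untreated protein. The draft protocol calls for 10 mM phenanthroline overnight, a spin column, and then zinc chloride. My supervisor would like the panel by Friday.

Rescue traces arise only from emptied sites that can reload. Overnight phenanthroline costs this domain about half its activity, and no combination of zinc and calcium brings that back, so our draft could falsely suggest zinc is irrelevant. I'll substitute 10 mM EDTA, desalt, and supply 10 µM ZnCl₂ together with 10 mM CaCl₂, keeping single-metal and no-metal controls. Plenty of activity will survive stripping, so roughly fourfold rescue would satisfy me. Since labs disagree here, I'll spend one tube checking both chelators against a mock supplemented with both metals.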